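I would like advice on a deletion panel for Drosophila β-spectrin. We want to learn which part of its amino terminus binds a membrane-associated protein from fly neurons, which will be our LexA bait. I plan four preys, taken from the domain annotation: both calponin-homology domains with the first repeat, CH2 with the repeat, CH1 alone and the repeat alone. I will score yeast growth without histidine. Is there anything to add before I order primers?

Cutting only between domains is the usual design, but it can leave in an element that suppresses the signal, so you may underrate or dismiss the right region. With mouse paralemmin-1 as a LexA bait, mouse βII-spectrin 1–411 gives nothing, 169–411, which lacks CH1, is weak, and 185–411, which also lacks the first CH2 helix, is strong. That benefit is not established for fly proteins, but one more prey is cheap, so include it now.

1. Align the fly and mouse sequences and mark the helices, using a structure or prediction. Locate the end of the first CH2 helix in the fly protein instead of copying the mouse residue number.
2. Add a prey that starts just after this helix. Give it the same vector, linker and carboxyl end as your CH2-plus-repeat prey, because the helix's effect depends on the rest of the construct. This pair is the most important comparison in the panel.
3. Test every prey against both the bait and empty LexA vector.
4. Spot equal cell numbers on 0, 1, 2, 5, 10, 20, 50, 100 and 200 mM 3-aminotriazole. Weak and strong interactions can look the same without it.
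5. Blot the yeast extracts to compare prey levels.

Then let the matched pair decide. If the cut prey grows with empty vector, discard it. If the prey with CH2 whole is scarce, fix its expression before saying that the helix inhibits anything. If the two behave alike, keep the whole domain.

If only the cut prey is strong and the levels are similar, seek confirmation with intact spectrin, for example by co-immunoprecipitation. A negative there would not exclude binding, since the site may be masked or extraction may break up the complex. In that case of a strong, specific cut prey, build the rest of your mapping series from it.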